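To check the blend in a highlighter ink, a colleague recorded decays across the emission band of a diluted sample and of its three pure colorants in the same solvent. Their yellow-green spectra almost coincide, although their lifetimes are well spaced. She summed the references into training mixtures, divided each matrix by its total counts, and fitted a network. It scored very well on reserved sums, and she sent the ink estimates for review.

Dividing by total counts is customary, but here it lets the network depend on slight spectral differences that real ink may not reproduce. The estimates could be badly biased, and reserved sums would never show it. She should retrain after summing the references, removing a fixed set of dim wavelengths, and dividing each remaining decay by its own peak. With the ink processed likewise, lifetimes drive the answer. Support for this change is still limited, so she should compare both versions on weighed blends before reporting anything.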